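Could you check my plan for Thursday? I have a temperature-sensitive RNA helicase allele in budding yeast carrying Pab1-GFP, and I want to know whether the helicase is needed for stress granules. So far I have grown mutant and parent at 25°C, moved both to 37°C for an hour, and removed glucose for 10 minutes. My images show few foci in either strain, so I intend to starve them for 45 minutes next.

Sparse foci in both strains can arise because an hour at 37°C itself suppresses granule formation. Cut the heat exposure and keep your starvation time, since granules can start dissolving by 30 minutes.

Resuspend both strains in glucose medium prewarmed to 37°C, hold for 10 minutes, then starve in warm medium for 10 minutes and image. Include fed and unshifted controls. Evidence for these timings is limited, so first check that the shifted parent responds nearly as well as the unshifted parent. If the mutant looks normal, try an hour at 33°C and confirm inactivation.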